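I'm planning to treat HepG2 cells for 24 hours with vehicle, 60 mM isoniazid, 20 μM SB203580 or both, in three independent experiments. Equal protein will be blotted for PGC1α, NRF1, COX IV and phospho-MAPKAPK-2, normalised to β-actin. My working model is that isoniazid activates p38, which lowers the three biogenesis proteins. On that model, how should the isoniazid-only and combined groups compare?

I'll trace the model through first. Isoniazid activates p38, which phosphorylates MAPKAPK-2 and lowers the biogenesis proteins. SB203580 blocks p38α/β catalytic activity, so it should interrupt both outcomes, making phospho-MAPKAPK-2 a suitable check on inhibition.

I do wonder about selectivity at 20 μM, where SB203580 can also affect kinases such as RIPK2, CK1 and the Akt pathway. To mimic rescue, though, those effects would have to raise the three proteins appreciably. A general increase would show in your inhibitor-only group. An off-target effect appearing only under isoniazid stress remains possible, but I see no particular reason to expect it to dominate. It would make an unrelated p38 inhibitor a sensible follow-up without changing the prediction.

I also consider whether 24 hours is long enough. PGC1α turns over quickly, whereas COX IV is relatively long-lived, so COX IV may move less. That affects the size of the changes more than their direction.

On your model, I'd expect isoniazid alone to give higher phospho-MAPKAPK-2 and lower PGC1α, NRF1 and COX IV than vehicle. The combined group should have much less phospho-MAPKAPK-2 and more of all three proteins than isoniazid alone, returning towards control levels. Rescue may well be partial, since 60 mM isoniazid can also stress cells independently of p38. The supporting pattern is a smaller drop from inhibitor alone to the combination than from vehicle to isoniazid.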